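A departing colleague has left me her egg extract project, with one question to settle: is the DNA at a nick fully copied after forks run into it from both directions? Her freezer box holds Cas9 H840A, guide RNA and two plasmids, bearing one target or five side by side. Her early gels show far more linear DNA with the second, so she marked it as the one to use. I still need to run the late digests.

The brighter linear band is a poor reason to choose. Five neighboring Cas9 targets can block completion, perhaps through lingering enzyme, and hand me a false negative. I will take the one-target plasmid and run about six replicates, since it is noisy.

Early linear and circular monomer signals give me collapse, f = 2L/(L + C). My two-hour target fragment, normalized to a control fragment and a nuclease-dead reaction, must exceed 1 − f/2 after allowing for replication efficiency. If it does not, I will try enzyme-free nicks protected by Tet repressor before declaring repair absent.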